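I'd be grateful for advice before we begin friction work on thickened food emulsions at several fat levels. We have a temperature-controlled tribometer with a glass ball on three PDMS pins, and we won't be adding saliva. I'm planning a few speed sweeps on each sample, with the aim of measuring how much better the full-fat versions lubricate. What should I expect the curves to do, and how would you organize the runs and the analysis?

Be prepared for friction to fall from sweep to sweep on one loading, proportionally more at reduced fat. Treating the first sweep as running-in can then nearly cancel the full-fat advantage, and pooling weakens it. This occurs in one family of sunflower-protein mayonnaises whose reduced-fat base contains starch, xanthan and milk powder. With other stabilizers, you will have to check. Sample breakdown and a removable surface layer are both possible causes, and under either one, repeat sweeps are not independent replicates.

These settings are workable, though not a proven optimum.

1. Make three batches of each product, and allow four fresh loadings per batch. Fit new pins for each batch.
2. Use 1 g of sample at 37 °C under 1 N.
3. Wait 5 min, then increase the speed logarithmically from 10⁻⁶ to 10³ mm/s. Do the wait and sweep twice more on that sample, saving all three curves. Later sweeps can dive or rise steeply above about 500 mm/s, so inspect that region.
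4. Wash the holder and pins with water and ethanol, and dry them before reloading.
5. At each speed, average across loadings using only sweeps with the same number. Compare products on each sweep, including the first, without assuming that it best mimics the mouth. This step matters most.
6. Before excluding or combining anything, plot your two most dissimilar products by sweep number and loading order, and see whether their gap or ranking shifts.

Let that plot decide the reporting. If only the first loading on new pins stands out, try preconditioning the pins. If every product's sweeps agree within replicate scatter, average them and count each loading once. Should you later study prolonged working, use the later sweeps, provided they have levelled off. If the decline reappears at every loading, which argues against permanent wear, retain the first sweep and report each one separately.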